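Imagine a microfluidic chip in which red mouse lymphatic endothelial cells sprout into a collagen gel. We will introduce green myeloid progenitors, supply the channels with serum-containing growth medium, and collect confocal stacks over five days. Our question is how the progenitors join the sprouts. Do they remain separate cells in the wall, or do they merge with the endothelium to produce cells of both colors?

Notice that serum never leaves those channels. In dishes, mouse macrophages and at least one rat lymphatic line yield very few two-color cells in 10% FBS, and a far larger fraction in serum-free BSA medium. For our gel, that is grounds for a pilot. Fresh marrow also gives little signal in dishes, so we will differentiate ours first.

Let the cells attach overnight in serum. Rinse thoroughly, then give half the chips five days in serum-free, low-glucose DMEM with 1% fatty-acid-free, low-endotoxin BSA. The other half get 10% FBS. Include endothelium-only chips under each condition.

Now, could starvation fool us? Yes, because endothelial cells might die and be eaten, putting red inside green. So we add Hoechst and a viability dye, count live endothelial and two-color cells per chip, and view 50–100 candidates against starved endothelium.

Red specks, or a rise in percentage alone, send us to try shorter starvation, scoring only confirmed hybrids. If we get more candidates, mostly with evenly shared colors and multiple intact nuclei, we track incorporation in BSA medium.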